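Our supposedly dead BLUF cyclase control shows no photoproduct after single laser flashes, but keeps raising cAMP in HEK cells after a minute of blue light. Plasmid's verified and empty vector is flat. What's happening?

Your control is probably still photoactive. A single flash can produce too little signalling state to detect, while a minute of light excites each molecule repeatedly and the enzyme amplifies the result. If that state lasts for seconds, it can build up enough to give substantial activity. In order of likelihood, I'd consider these:

1. The normal light state forms with low yield or a short lifetime. Compare mutant and wild type in cells over a hundredfold intensity range at similar expression. A mutant that needs much more light fits this explanation. Keep the cAMP sensor below saturation and omit IBMX, since either can make weak activity look substantial.

2. Sustained light activates it through flavin photoreduction, which the reducing cytosol could favour. Record spectra of purified protein during a minute under the same LED, with and without about 5 mM glutathione. Bleaching near 450 nm suggests reduction, whereas a red shift, even well short of the usual 10 nm or so, suggests some normal light state. Measure cAMP in parallel, since spectra alone can't establish inactivity.

3. The protein is active in the dark and cAMP simply accumulates. An unlit, transfected well sampled at the same times settles this, provided your readout doesn't use blue excitation. Include unlit wild type too, since a mutant can be partly on in darkness and still respond to light.

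Run the intensity series and dark wells first. Whichever explanation holds, switch to a catalytically dead control by substituting a metal-binding aspartate in the cyclase domain, and confirm that it expresses comparably.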